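Read hastily, equal particle counts suggest equally potent batches of an antiviral preparation. Yet particles meant to suppress influenza through a shortened genome segment can count normally and protect poorly, probably because many lack that segment and still register in the count.

Milk agar similarly flatters Pseudomonas colonies. A clear halo suggests that a colony does its share of digesting protein, but mainly reports one enzyme. Growth needs a second, which some halo-forming mutants leave their neighbours to supply. Each test covers only part of the job, and passes samples that cannot finish it.

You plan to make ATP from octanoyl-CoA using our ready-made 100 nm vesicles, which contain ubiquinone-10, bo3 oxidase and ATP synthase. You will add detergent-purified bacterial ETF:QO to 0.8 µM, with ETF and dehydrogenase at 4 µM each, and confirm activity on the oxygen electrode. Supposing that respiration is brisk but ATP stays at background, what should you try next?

Your activity check also covers only part of the job, so it can pass a broken system. Electron flow corresponds to the particle count or halo, while proton retention is the untested requirement. Trusting the trace, you might declare the vesicles sound and waste enzyme by adding more. Unlike colonies, though, these samples need a change of assembly, since screening will not repair them.

Added to finished vesicles, ETF:QO impairs ATP synthesis from 0.5 µM upward, probably by making them leaky, although NDH-2 works when added at 1 µM. We recommend rebuilding with ETF:QO present before detergent removal. Treat 400 µL of 10 mg/mL liposomes with 0.5% cholate for 10 minutes on ice. Add 200 µg ATP synthase, 35 µg oxidase and 120 µg ETF:QO, bring to 500 µL, and leave for 15 minutes at 4 °C. Desalt, pellet and resuspend, then measure ATP from 5 mM substrate with and without gramicidin.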